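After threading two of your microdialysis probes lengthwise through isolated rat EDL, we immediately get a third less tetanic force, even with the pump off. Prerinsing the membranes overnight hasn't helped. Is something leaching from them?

This is much more likely to be insertion damage than leaching. Two lengthwise passes with even a 30G needle can cost a rat EDL roughly 30% of its maximal force, with nothing injected or left inside. That is far more than the needle's cross-section suggests, probably because the fibers run obliquely, so each track crosses many of them, and one puncture may disable a whole fiber.

The causes worth considering, likeliest first, are these:

1. The introducer is injuring fibers. Use one probe, the finest introducer that fits, and a single short, slow, wetted pass following the fibers. Choose the shortest membrane your assay allows, and keep the track the same in every muscle.
2. The probes are tethering the muscle or have shifted its length. Support the tubing with some slack, check the tendon ties and find optimal length again. Any force that returns was lost mechanically.
3. Stimulation is no longer supramaximal. Handling can move the muscle relative to the electrodes or damage nerve branches that were assisting activation, so recenter it and repeat the current versus force curve.

Check length and current first, since that takes minutes. Then, in a fresh pair of muscles, pass the introducer twice through one without leaving probes in, and lay two probes alongside the other without piercing it. Test at 100 to 200 Hz, because twitches can look normal in a punctured muscle. A similar drop in the first confirms injury. Only a drop in the second would implicate something released from the probes, in which case test a different lot.

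For the next experiment, record baseline tetani, insert the probe and allow 30 to 60 minutes of equilibration, with a brief tetanus every five to ten minutes. Discard that early dialysate, because injured fibers spill potassium and metabolites. Some force may recover, but severed fibers will not, so express later responses relative to a new baseline and report absolute specific force too. Working at about 25°C with muscles from young rats helps avoid adding a hypoxic core.

If one probe still costs too much force, measure force in the contralateral EDL, sample the bath if net release answers your question, or move to a larger, perfused muscle such as gastrocnemius in situ.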